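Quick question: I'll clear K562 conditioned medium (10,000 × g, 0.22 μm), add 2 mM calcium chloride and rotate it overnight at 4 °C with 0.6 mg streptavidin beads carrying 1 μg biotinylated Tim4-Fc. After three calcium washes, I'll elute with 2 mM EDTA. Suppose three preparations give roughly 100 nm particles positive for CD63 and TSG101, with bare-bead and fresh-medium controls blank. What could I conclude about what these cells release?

Tim4 binds phosphatidylserine in a calcium-dependent way, so capture in calcium and release with EDTA point to membranes exposing that lipid. The blank bare beads argue against nonspecific sticking, and the blank fresh medium excludes the medium or the Tim4 reagent as the source. The size, together with membrane CD63 and luminal TSG101, fits small extracellular vesicles.

Could secreted MFG-E8 be covering the phosphatidylserine? To defeat capture it would have to occupy nearly all the accessible sites on a vesicle, since a densely coated bead can hold on through several contacts. You would have recovered vesicles three times, so it evidently hasn't prevented capture. Partial masking could only lower the yield. It couldn't create marker-positive particles, and your conclusion doesn't depend on recovering every vesicle.

You could conclude that your K562 cells reproducibly release small extracellular vesicles, roughly 100 nm across, that expose phosphatidylserine, and that this population carries CD63 and TSG101.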